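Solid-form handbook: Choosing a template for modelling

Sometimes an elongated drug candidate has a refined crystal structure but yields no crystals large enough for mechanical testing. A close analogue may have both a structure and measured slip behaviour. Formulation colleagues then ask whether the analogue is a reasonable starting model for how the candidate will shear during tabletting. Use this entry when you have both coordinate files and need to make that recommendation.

Packing similarity scores describe only the molecules that were matched. Slip depends on the rest too, especially on how layers meet.

1. Compare the common cores in XPac at default tolerances, and look for gaps in any 3-D construct. It may contain just every second molecule, however good its score.
2. Request a 30-molecule packing overlay in Mercury, or at least 20 if resources are tight. Permit molecular differences and begin at 20% on distances and 20° on angles. The usual 15 may cover a lone double layer and miss the very interface that slips.
3. Make sure the displayed cluster crosses that interface, adding molecules if needed, because no fixed size suits every shape. Review marginal mismatches.
4. Log the matched count with the root-mean-square deviation. Check consistently set cells for a doubled axis, which can reveal a different repeat.
5. Recommend the analogue as an isostructural template only when the construct leaves nothing out and the entire enlarged cluster matches. Failing that, document the shared portion and model the candidate's slip from its own structure.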